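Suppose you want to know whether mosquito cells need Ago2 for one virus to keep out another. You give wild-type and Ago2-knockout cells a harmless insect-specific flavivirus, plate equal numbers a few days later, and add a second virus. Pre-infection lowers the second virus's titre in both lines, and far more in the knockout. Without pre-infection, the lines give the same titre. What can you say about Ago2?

Most of you would compare the two drops and declare Ago2 unnecessary. But RNA interference may be what keeps that first virus harmless. Without it, infection can wreck the cells, and dying cells make little virus. The knockout could have lost normal exclusion entirely and still show the larger drop.

Your controls miss this. You counted cells before much of the damage could appear, and the challenge-only wells never met the first virus.

So follow each line with the first virus alone, right through harvest day. Look at the cells, run an MTT assay, and calculate 100 × infected signal / mock signal within each line. Put that beside exclusion, which is log10(challenge-only titre / pre-infected titre).

If both lines stay comparably healthy, compare away. If the knockout is sicker, its extra suppression probably reflects damage, and you cannot say that Ago2 opposes exclusion or even that it is dispensable. If nobody measured viability, call damage the leading untested explanation. The evidence for this effect is narrow and correlational, so measure it in your own cells.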